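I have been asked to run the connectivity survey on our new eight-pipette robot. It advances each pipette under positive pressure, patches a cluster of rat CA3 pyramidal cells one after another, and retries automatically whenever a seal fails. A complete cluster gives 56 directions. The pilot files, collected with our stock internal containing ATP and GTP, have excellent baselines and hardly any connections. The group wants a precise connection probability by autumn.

What catches my attention is that eight pressurised pipettes, plus retries, release internal solution into one small volume before I test anything. Its ATP and GTP may suppress the very synapses I am counting. Excellent baselines cannot exclude that, and more clusters would only make a biased number more precise. Masking could make a circuit connected at around 4–5% look like 1% or less.

The essential job is therefore a comparison of solutions.

1. I will interleave stock and ATP/GTP-free internal in separate slices, with all eight pipettes carrying the same solution. Age, temperature, subregion and spacing must match. I will lower the pressure, cap retries and watch for rundown without nucleotides.
2. I will budget roughly 500 directions per solution, spread across animals. For each, I will divide connections by tested directions, then take the ratio between solutions, with intervals that allow for clustering by animal.
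3. I will fill and trace cells. Frequent axon-to-dendrite contacts in silent pairs would argue against cut axons, although contacts are not all synapses.
4. If possible, I will cross-check without pipettes, imaging a sparse, soma-targeted voltage indicator at 1 kHz at room temperature. Sources and targets each need at least ten spontaneous spikes. I will average each target around the source's spikes and normalise to the target's own spike height.
5. I will accept fast-rising, slowly decaying responses starting within about 2 ms. Noisy directions and those with optical cross-talk, common within 50 µm, leave both numerator and denominator. Responses must be absent in unconnected neighbours and vanish under AMPA receptor blockade. Weak connections will still escape me.

The evidence for masking is thin and spill is an unproven explanation, so I cannot simply scale up the pilot count. Until the comparison is finished, the group gets a detection rate labelled with its internal solution.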